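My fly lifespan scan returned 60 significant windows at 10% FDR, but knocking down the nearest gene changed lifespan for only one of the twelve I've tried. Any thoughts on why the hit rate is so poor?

Most likely the nearest gene often isn't the causal one, or knocking it down doesn't mimic the natural allele. The 10% FDR applies to the associations, so it doesn't promise that 90% of nearby genes will validate. Fly windows often cover several genes, enhancers can skip their neighbours, and a variant may raise expression or act only in one tissue, sex or stage. Re-rank candidates using local LD, coding changes and eQTL data, and consider overexpression where the direction calls for it.

Next is assay sensitivity. Natural lifespan effects are often just a few percent, and 100 flies per group will reliably detect only around a 10% change. Look at the confidence intervals for your eleven negatives, and check knockdown by qPCR. For a 5% effect, plan on 300 to 400 flies per group across many vials, matching the scan's sex, diet and temperature. Use controls with the same background, or adult-only GeneSwitch with a control for RU486 itself.

The scan could also be inflated. If you haven't already, account for relatedness, Wolbachia, assay block and the common inversions, such as In(2L)t and In(3R)Mo. Check LD between the hits too, since 60 windows may represent far fewer independent loci.

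I'd do that reanalysis first, as it costs no flies. If most hits vanish, the scan was the problem. For the best five or so that survive, compare lifespan between the two alleles in independent lines or crosses. If the allele effect replicates but a verified, well-powered knockdown does nothing, move to the neighbouring genes or test the variant directly with a CRISPR allele swap.

Before building on your one success, confirm it with a second, non-overlapping RNAi line, especially if it shortened life, since many knockdowns simply make flies sick.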